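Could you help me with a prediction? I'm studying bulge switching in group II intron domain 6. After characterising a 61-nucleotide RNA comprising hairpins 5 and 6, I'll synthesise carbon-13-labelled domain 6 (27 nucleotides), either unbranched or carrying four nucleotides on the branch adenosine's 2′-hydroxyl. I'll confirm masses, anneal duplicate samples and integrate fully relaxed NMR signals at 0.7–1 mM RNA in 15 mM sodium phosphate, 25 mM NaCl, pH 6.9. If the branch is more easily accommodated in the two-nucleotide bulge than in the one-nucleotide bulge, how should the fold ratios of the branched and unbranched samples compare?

Define K as the population of the two-nucleotide-bulge fold divided by that of the one-nucleotide-bulge fold. Fully relaxed integrals of corresponding resolved signals give K directly. Branching multiplies it by exp(ΔΔG/RT), where ΔΔG is the amount by which the branch favours the two-nucleotide bulge.

Removing domain 5 could shift the starting balance through lost stacking or other contacts. However, both 27-nucleotide samples lack it, so that shift cancels in the comparison. It would obscure the result only by making one fold undetectable in both, which is unlikely for a local register change and would be evident against the 61-nucleotide spectra.

Hairpins can also dimerise near 1 mM, and a dimer could be mistaken for another fold. Low salt, no magnesium and annealing with rapid cooling favour monomers, so a substantial contribution is unlikely.

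The branched sample should therefore show the higher ratio of two-nucleotide to one-nucleotide bulge. As a rough illustration at 25°C, a preference of 1 kcal/mol raises K about fivefold, turning 50:50 into about 84:16. A stronger preference could leave only the two-nucleotide fold detectable, giving a lower bound on the shift.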